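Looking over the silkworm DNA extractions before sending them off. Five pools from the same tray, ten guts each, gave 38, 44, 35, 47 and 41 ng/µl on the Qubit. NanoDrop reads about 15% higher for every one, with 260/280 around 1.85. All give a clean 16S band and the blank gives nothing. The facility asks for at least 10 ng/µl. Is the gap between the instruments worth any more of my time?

No, that gap is normal. The NanoDrop counts everything that absorbs at 260 nm, including RNA and free nucleotides, while the Qubit dye is selective for double-stranded DNA. A consistent 15% difference is good agreement for gut extracts. Your pools are similar in yield, they amplify cleanly, and even the lowest has more than three times the required concentration.

Put the Qubit values on the submission form and use them for any dilution the facility wants. Send the blank for sequencing too, since reagent contaminants can show up in reads without giving a band, and keep an aliquot of each pool in the freezer in case the parcel goes astray. They're ready to go.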